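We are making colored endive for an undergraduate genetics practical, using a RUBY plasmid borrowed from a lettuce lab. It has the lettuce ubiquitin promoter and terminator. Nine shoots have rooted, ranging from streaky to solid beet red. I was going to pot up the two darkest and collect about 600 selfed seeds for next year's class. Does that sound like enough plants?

Keep all nine. In lettuce, that cassette can give solid red plants that look robust and have yellow pollen, but produce from zero to about fifty selfed seeds. Male sterility is the likely reason, and in some backgrounds the reddest plants don't survive potting. The lettuce evidence is slim and many species tolerate RUBY well, so treat this as a risk to check in endive.

Record survival by color, and start several batches of untransformed endive to flower alongside. From the very first flower on each dark plant, rub wild-type pollen onto the stigmas of some heads and mark them. Leave others to self. Waiting for empty heads would waste much of your flowering period.

Compare filled seed at maturity. If only crossed heads fill while untransformed plants self normally, suspect the red plants' pollen and continue crossing. A single insertion would then give your class a 1:1 ratio, possibly from only tens of seeds.

For 600, I would also transform with the gentler Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. Pink lettuce made this way usually sets seed, though you should confirm that in endive.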